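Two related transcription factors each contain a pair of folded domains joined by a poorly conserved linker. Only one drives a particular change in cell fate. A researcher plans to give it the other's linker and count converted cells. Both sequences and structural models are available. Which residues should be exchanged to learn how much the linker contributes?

The cell count reflects every difference between chimera and recipient. It isolates the linker only if the neighboring elements stay unchanged.

Suppose the downstream domain opens with a basic motif of r residues in the recipient and d in the donor. A gapless alignment anchored within that domain pairs the motifs' last residues. Cutting r residues back in both parents then leaves d − r motif residues on the donor's linker whenever d exceeds r.

The chimera's motif therefore contains r + (d − r) = d residues. It has grown although the protein may be no longer, and even one added charge might turn partial activity into none.

To remove that surplus, each parent needs its own cut. Match the whole motifs at both ends, placing d − r gap positions inside the shorter. Take donor sequence from just after the upstream domain's last structurally equivalent residue to just before the donor motif. Join it to the complete recipient motif and accept the new length.

The arithmetic is general, but the biological evidence is slim. Assay both boundaries beside wild type at equal expression, crediting the linker only with the loss that persists.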